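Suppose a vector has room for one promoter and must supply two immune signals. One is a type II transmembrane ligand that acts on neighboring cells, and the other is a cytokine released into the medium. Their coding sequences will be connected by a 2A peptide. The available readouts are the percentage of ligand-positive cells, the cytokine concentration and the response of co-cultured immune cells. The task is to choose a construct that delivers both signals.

A rough accounting shows which design choice matters most:

Ligand activity ≈ amount translated × fraction reaching the surface × potency per displayed molecule.

The obvious design protects the last factor. Since 2A adds about twenty residues to the upstream product, placing the ligand downstream spares its extracellular C-terminus.

Position can also affect how much ligand appears at all. Downstream of a secreted protein, display can fall almost to zero. Perhaps a ribosome already engaged with the translocon mishandles an N-terminus that should stay cytosolic, though the cause is unknown. Full potency multiplied by almost no displayed protein gives almost no activity, whereas a displayed ligand with a tail may remain useful. The ligand therefore belongs first by default.

Cytokine output contains no term for ligand display. It can look normal throughout this failure, so each product needs its own assay.

These conclusions give the following steps.

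1. Assemble the Kozak sequence, the complete ligand without its stop codon, T2A, and the cytokine with its signal peptide and stop codon. The ligand keeps its signal anchor and receives no extra leader.
2. For an unfamiliar pair, assemble the opposite order too. The default rests only on 4-1BBL with IL-12, and it does not extend to type I proteins, IRES vectors or separate promoters.
3. Use cotransfected single-gene plasmids as the reference, matching total DNA mass.
4. Around 48 hours later, measure display on intact cells by flow cytometry and secretion by ELISA. Eliminate any arrangement missing either product.
5. Probe potency by co-culture, since expression assays do not measure it. Investigate a weak response by immunoblotting for uncleaved product.

A reduced co-culture response may reflect a cost of the remnant, but it may not predict performance in the final application. Evaluate a well-expressed construct there before rejecting it.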